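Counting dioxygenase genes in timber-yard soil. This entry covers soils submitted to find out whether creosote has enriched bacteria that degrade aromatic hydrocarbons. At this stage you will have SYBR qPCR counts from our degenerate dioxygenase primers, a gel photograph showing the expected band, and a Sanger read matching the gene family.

1. Label counts as apparent and possibly inflated. SYBR also measures unrelated products, which can share the band and be individually too rare for Sanger detection.
2. Assay uncontaminated soil from the same yard, because background alone can give substantial counts.
3. Deep-sequence high, low and background products and search a general database, so unrelated genes are recognised.
4. Multiply each count by its target-read fraction. Treat this as a rough check, because reamplification shifts proportions.
5. Redesign the primers if that fraction is low or the excess over background vanishes, since enrichment remains unproven.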